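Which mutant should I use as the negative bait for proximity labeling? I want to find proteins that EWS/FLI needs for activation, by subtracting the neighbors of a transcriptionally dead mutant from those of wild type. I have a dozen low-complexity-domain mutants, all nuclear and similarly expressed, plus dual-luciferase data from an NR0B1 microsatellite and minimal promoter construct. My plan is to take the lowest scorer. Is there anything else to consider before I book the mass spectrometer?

First establish that your bait is really inactive. A mutant can barely register on an isolated repeat, yet perform like wild type on the native promoter and activate part of the endogenous program. Such a bait might retain the partners you want, and your subtraction would erase them.

Clone about 1.6 kb of native NR0B1 promoter, with the same repeat allele and its transcription start site, into a promoterless firefly vector. Run all twelve mutants on both reporters with wild type, empty vector and an EWS-domain deletion. For each reporter, divide firefly/Renilla by the empty-vector ratio to obtain F, then calculate (F_mutant − 1)/(F_wild-type − 1). Do not average the two scores.

Choose a candidate that falls within the deletion control's replicate range on both. Then deplete endogenous EWS/FLI in Ewing cells, add the candidate back, and compare it with wild-type rescue by RNA sequencing. If none qualifies, use the deletion, accepting that it removes many unrelated contacts too. Nobody knows how often mutants show this discrepancy, which is why you should check yours.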